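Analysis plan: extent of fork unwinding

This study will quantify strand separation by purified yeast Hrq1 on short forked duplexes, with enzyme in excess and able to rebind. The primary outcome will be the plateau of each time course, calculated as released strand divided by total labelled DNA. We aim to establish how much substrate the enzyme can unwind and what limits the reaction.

Plateaus will be analysed separately by mixing order, because customary DNA-first preincubation roughly halves Hrq1's yield relative to ATP-first preincubation and can mimic weak enzyme.

Paired reactions will share one batch and final concentrations of 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. Enzyme and MgCl2 will spend 5 min at 37 °C with either ATP or fork before the other is added.

If ATP first brings no gain, we will retain DNA first and examine reannealing, inactive protein and ATP depletion. Otherwise, the ATP-first plateau, identified as such, will be the primary outcome.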